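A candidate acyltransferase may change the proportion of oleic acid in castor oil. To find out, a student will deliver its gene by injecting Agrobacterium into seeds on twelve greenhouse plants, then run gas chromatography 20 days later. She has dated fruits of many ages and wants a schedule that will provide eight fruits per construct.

Inject at about 40 days after pollination. The measured change comes from oil made after injection, in seeds that live until harvest. Earlier treatment leaves more oil to influence, but at 20–30 days it causes nearly every seed to abort before collection. Later treatment spares more seeds, but synthesis is fading. Day 40 combines the fastest synthesis with tolerable survival.

Even with dilute bacteria and a second hole to relieve pressure, expect 50–60% losses. Eight survivors therefore require 8 ÷ 0.4 = 20 injected fruits per construct, and more if some fail to express.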